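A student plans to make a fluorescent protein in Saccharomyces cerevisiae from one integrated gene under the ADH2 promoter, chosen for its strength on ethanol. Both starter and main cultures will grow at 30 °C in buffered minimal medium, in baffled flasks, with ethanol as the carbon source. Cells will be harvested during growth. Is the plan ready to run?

Loss of the gene without selection is the obvious worry, but an integrated copy is stably inherited.

A subtler question is whether the cells will reach their task by the route that earned the promoter its reputation. Earlier conditions can leave lasting effects, as when melanoma cells grown crowded form poorer tumours in mice, probably because they have partly matured. For ADH2, the damaging route is a minimal-medium glucose batch: cells that exhaust the sugar and turn to their own ethanol express roughly thirtyfold less than cells raised on ethanol.

That shortfall requires a glucose phase, and neither of these cultures has one. The cells grow on ethanol from the starter onward, which is exactly the condition in which ADH2 is strong. The student should keep the promoter, inoculate as planned and harvest during growth.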